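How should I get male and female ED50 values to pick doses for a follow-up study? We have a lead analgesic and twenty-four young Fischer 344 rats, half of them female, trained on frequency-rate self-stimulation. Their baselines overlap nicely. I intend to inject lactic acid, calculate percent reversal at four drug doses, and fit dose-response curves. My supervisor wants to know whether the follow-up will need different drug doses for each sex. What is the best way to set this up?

Most people would pick one acid concentration and compare the two fitted ED50s. But apparent potency depends on the challenge being reversed, and overlapping baselines don't make that challenge equivalent.

In your strain, expect females to need around a third of the male concentration for the same loss of maximal rate. With 1.8% throughout, males have little to reverse, so a feeble drug can seem to work only in them. With 5.4% throughout, females may almost quit after the first injection and still be impaired two weeks afterward, which harms them and spoils the remaining doses.

Do this before fitting any ED50.

1. Get maximal rate (Rmax) and half-maximal frequency (EF50) from sigmoid fits. Both should sit within 15% of their means across five sessions.
2. Step up the acid, at 1 ml/kg, in a few rats of each sex. You will probably end near 1.8% for females and 5.4% for males. Keep females off 5.4%.
3. Compute Rmax before minus after, and log EF50 after minus before. Positive means depressed, and females may show only the Rmax change.
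4. Settle on the pair of concentrations that cuts Rmax partially and about equally.
5. Retest a rat only when it matches its original baseline again. Percent reversal built from same-day differences won't expose a lasting decline.
6. Counterbalance doses, and include ketoprofen, 3 mg/kg subcutaneously, 30 minutes ahead of acid. It should chiefly rescue Rmax.
7. Fit each sex separately and quote each ED50 with its acid concentration.

You can then choose follow-up doses for those conditions. You cannot attribute an ED50 gap purely to sex, since the acid also differs and equal suppression needn't mean equal pain.

Don't skip the pilot. These concentrations trace to one lab, others get mixed results, and very little is known about the prolonged impairment.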